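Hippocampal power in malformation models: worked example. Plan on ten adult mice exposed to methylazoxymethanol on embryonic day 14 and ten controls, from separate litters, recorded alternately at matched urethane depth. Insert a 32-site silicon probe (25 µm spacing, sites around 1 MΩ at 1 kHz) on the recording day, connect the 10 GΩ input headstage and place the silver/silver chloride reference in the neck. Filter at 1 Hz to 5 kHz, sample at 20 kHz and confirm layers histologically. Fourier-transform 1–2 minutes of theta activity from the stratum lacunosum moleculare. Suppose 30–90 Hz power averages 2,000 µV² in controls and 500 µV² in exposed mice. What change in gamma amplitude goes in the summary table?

Power scales with amplitude squared, so the conversion is simple provided both groups' voltages reach the amplifier equally well. Malformed tissue could present a different electrode interface, so it is worth sizing that effect.

A mostly capacitive site of 1 MΩ at 1 kHz rises to roughly 10–35 MΩ across your gamma band. Against a 10 GΩ input, that loses at most about 0.3% of the signal. Input and stray capacitance matter more: a rough 10 pF against the site's 160 pF costs about 6%, but in both groups. Halving the amplitude would require impedance to rise more than tenfold in exposed mice alone. That is implausible with acute insertion, which leaves no time for a glial scar, and alternating the animals spreads any probe drift across groups.

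The noise floor could also compress the difference, but a few microvolts of electrode and amplifier noise contributes at most tens of µV², against 500 µV² in the weaker group. Your filters and sampling rate comfortably pass 30–90 Hz. Displaced layers are a fair concern in this model, but 25 µm spacing over nearly 800 µm, with histology, should let you sample the same layer.

Enter a 50% reduction in gamma amplitude, since the square root of 500/2,000 is 0.5. Taking your values as integrated band power, that is about 45 µV RMS in controls and 22 µV RMS in exposed mice, derived from group mean power. The corresponding fall in power is 75%, or 6 dB.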